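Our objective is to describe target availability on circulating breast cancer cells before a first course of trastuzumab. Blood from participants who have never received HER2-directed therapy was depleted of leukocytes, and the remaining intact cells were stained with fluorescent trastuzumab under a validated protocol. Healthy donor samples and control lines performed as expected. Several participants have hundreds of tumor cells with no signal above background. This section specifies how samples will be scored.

The usual approach reads an unstained cell as having little target, which can fail when the stain recognizes a cytoplasmic tail that splicing alters independently of the drug's binding site. Here the stain is trastuzumab itself, so that mismatch is absent and conventional scoring applies. We will set the threshold from donor blood and divide positive tumor cells by all tumor cells. Negative samples will be reported as "trastuzumab binding not detected," without splice analysis. That finding will not exclude expression below the detection limit or at unsampled tumor sites.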